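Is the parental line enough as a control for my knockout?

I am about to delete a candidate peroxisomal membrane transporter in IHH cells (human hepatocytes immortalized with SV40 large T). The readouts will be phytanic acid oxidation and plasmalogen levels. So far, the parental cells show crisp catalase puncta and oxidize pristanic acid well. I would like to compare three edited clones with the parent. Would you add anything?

Best answer: I would choose a different parent. IHH has no detectable PEX7, the receptor for peroxisomal targeting signal 2 (PTS2). Phytanoyl-CoA hydroxylase and alkyl-DHAP synthase both need it, so your two readouts start markedly low and a real knockout effect could be hidden. Catalase uses PTS1, and β-oxidation is preserved, which explains your reassuring checks.

Study α-oxidation in HepG2 or control skin fibroblasts. Study plasmalogens in the fibroblasts, since HepG2 levels vary between laboratories and may be very low.

To test your stock, grow it beside HepG2 and, if available, known PEX7-deficient cells.

1. Co-stain catalase and peroxisomal thiolase. Catalase dots with diffuse thiolase point to selective PTS2 failure. If both are diffuse, suspect a general import problem.
2. Blot for thiolase and alkyl-DHAP synthase. They are trimmed inside peroxisomes, so seeing only the larger precursors indicates that they never arrived.
3. Assay α- and β-oxidation with labelled substrates, comparing pmol per hour per mg protein with your controls. An isolated hydroxylase defect also lowers only α-oxidation, but leaves thiolase import and plasmalogens intact.
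4. Determine the ratio of C16:0 or C18:0 dimethylacetal to its fatty acid methyl ester, with control fibroblasts in the same run. Include any HepG2 stock you hope to use for plasmalogens.
5. Transfect PTS2-GFP together with either PEX7 or its co-receptor PEX5L, since losing either can block this route. Look for puncta three days later. In IHH, expect rescue only with PEX7.
6. Blot for PEX7 and amplify each exon. Expect no protein and no exon 1 product, suggesting a deletion, with the other exons normal.

The defect was characterized in just one stock. Assume yours shares it until shown otherwise, but do not generalize to independently immortalized hepatocytes. If you add PEX7 back to create a normal parent, verify that α-oxidation and plasmalogens recover, because only restored import has been reported.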